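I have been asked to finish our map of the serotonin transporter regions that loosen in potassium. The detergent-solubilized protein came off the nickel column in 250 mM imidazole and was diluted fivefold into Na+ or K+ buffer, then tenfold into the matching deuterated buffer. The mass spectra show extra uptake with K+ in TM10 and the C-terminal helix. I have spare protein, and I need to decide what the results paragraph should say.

First I must dialyze the spare protein into each ion buffer, keeping detergent and lipids constant, then confirm ligand binding and repeat the labeling. Both existing samples held 50 mM imidazole during equilibration and 5 mM during labeling. Matching amounts need not cancel, since imidazole can boost exchange in these very regions in K+ while doing little in Na+. That pattern is only a warning until I test our preparation. I will credit the ion swap with whatever survives dialysis. Any increase that disappears, then returns when I restore imidazole, depends on the additive.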